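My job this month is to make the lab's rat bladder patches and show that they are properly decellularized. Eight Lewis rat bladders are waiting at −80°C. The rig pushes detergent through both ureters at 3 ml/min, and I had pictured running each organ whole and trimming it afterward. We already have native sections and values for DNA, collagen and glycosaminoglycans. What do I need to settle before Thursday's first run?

Going straight ahead would give me thin patches that I might mistake for clean ones. With only the urethra as an exit, the bladder fills, loses around half its collagen and even more glycosaminoglycan, and retains two to three times the DNA of a freely draining one. So the apex comes off first. I will watch that fluid runs straight out, reopening the outlet at any swelling. This rests on limited evidence, so I will check my first patches for nuclei, thickness and composition against our native samples.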